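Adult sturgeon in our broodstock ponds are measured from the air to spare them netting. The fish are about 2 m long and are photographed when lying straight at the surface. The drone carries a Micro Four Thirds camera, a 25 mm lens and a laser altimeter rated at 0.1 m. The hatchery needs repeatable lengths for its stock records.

The laser is ranging onto water from a tilting aircraft, so height error may be several times its rating and outweigh pixel error.

1. Start near 45 m if permitted, because percentage height error passes directly into length and shrinks as you climb. Expect half to a third of the scatter at 16 m, with similar mean accuracy.

2. Compare separate hovers over a measured float at several heights, because this guidance comes from limited dolphin data.

3. Use the height with least scatter, checking bias and landmark visibility, since coarser pixels eventually cancel the gain.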